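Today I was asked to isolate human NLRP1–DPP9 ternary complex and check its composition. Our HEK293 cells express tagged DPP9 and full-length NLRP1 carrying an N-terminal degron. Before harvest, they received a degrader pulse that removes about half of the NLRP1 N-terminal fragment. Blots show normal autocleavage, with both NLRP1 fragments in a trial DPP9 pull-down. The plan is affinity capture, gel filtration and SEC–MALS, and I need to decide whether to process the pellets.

The degrader pulse is what matters here. Destroying the N-terminal portion of cleaved NLRP1 is how cells liberate its UPA-containing C-terminal fragment. Because degradation was partial, these cells should contain both the freed fragment and NLRP1 with a complete FIIND, which are the two partners DPP9 needs.

I would worry if we were expressing isolated FIIND in insect cells. That domain stays together after cleavage, so UPA has to be supplied separately as a SUMO fusion. Otherwise a weak binary complex passes through purification and then separates during SEC–MALS. Our cells already have a source of free UPA, so I have no reason to add a construct.

I will process the pellets as planned, capture DPP9, discard the void fractions and measure the remaining peaks. My expected masses must use full-length NLRP1 and its entire C-terminal fragment, including any tags.

Results with this complex are not uniform across labs, so I will make the ordinary check of comparing fitted masses with component sums and blotting the same fractions.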